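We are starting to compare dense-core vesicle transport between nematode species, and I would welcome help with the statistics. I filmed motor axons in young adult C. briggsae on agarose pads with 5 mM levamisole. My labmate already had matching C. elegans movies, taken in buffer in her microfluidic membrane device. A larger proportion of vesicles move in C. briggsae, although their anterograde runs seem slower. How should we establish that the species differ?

A test on these movies cannot separate species from preparation. For mitochondria in C. elegans touch neurons, levamisole at 3 mM can by itself roughly double the moving proportion and reduce anterograde speed, which resembles your pattern. Support for that is slim, and your cargo, neurons and dose differ, so measure the effect directly.

1. Divide stage-matched worms of each species among the device with buffer, pads with levamisole, and the device with levamisole. Hold pressure and drug exposure time steady. Start near 15 animals per group and adjust for your variance.
2. Use one axon region, movie length and displacement cutoff. Verify that jitter never passes the cutoff and faint vesicles show equally well.
3. Compute each worm's moving count over its total, and run ANOVA with corrected pairwise comparisons. Treat directional speeds and fluxes as separate outcomes.
4. See where the drugged device group falls. Matching the pads implicates levamisole, whereas matching the undrugged device points to mounting.

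Base your species claim on the two drug-free groups, and keep the treated recordings out of that comparison.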